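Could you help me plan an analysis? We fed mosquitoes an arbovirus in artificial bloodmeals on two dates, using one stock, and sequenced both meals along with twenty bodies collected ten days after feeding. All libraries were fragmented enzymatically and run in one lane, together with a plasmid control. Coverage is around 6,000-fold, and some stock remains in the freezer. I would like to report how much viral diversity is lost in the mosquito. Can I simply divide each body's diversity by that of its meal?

That ratio could show a large loss that never happened. Bloodmeal RNA can carry a batch-specific excess of rare G>U calls that inflates input diversity severalfold. The probable cause is oxidation in blood, since oxidized guanine pairs with adenine during copying. Enzymatic fragmentation cannot prevent this earlier damage, and once it is copied into cDNA, it can pass quality, mate-overlap and strand-bias filters. I would proceed as follows, giving most attention to the third step.

1. Call variants separately in each sample at matched depth, keeping rare calls. Estimate background from your plasmid, remembering that it never touched blood and cannot clear the meals.
2. Tabulate all twelve substitution types in genome orientation, with G>U (G>T in reads) separate from C>A. For each X>Y, record the variant count and the rate, which is Y bases at consensus X sites divided by total depth at those sites.
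3. Compare the two meals with each other and with the bodies, and plot calls along the genome, colored by type. Scattered, rare G>U enriched only in meals suggests damage. An excess everywhere suggests a shared cause, such as library preparation. Comparable spectra need no correction.
4. If one meal is affected, use the other as your baseline. If both are, sequence your frozen stock. Failing that, exclude G>U within the affected frequency range from meals and bodies alike, flagging those calls as uncertain. A blanket 2% cutoff could discard most of your real input variants.
5. Recalculate every diversity metric with and without G>U, including those based on raw counts. Per-site nucleotide diversity is approximately 1 − Σp², where p is each allele's frequency. Check whether the meals now agree better and whether the loss in bodies persists.

The evidence for this artifact is limited, and oxidation is an inference, so let your own spectra decide whether you filter.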